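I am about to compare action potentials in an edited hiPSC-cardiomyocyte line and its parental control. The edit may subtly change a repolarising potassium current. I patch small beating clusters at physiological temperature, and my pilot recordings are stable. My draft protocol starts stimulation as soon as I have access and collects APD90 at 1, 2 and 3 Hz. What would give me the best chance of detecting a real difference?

Record spontaneous activity before you stimulate, and analyse it as fully as the paced data. Take 1–2 minutes with zero holding current. A gating change can alter the voltage from which a natural beat starts, and probably which channels are available. Pacing cuts that diastolic drift short, so a real APD difference can shrink or vanish.

1. Declare spontaneous and 1 Hz APD90 as endpoints, adjusting for two comparisons.
2. Allow about a minute at 1 Hz, or the slowest rate controlling both lines. Work down towards 0.2 Hz where possible.
3. Treat 2 and 3 Hz as supplementary and report the proportion captured, because long-APD clusters drop out first.
4. Average at least ten successive stable beats. Include APD20, cycle length, upstroke velocity and the take-off potential immediately before each beat, as well as the most negative voltage.
5. If prolongation appears only spontaneously, check rate. Equal or faster beating argues against a rate artefact, while slower beating calls for comparison at overlapping cycle lengths.

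Support for this mechanism is limited, so check the channel's kinetics by voltage clamp.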